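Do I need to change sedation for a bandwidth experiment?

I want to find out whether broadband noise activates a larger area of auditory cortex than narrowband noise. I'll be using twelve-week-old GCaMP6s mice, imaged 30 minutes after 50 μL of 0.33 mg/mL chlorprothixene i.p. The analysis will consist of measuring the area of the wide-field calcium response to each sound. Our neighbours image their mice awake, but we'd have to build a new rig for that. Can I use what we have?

Best answer: Your existing setup suits this question. The deciding detail is that you are measuring the area of a wide-field calcium response, which this dose leaves largely as it is in young adult auditory cortex.

The trouble starts when people take that healthy-looking signal to mean that everything underneath is healthy too. Chlorprothixene can sharply cut sound-evoked arteriolar dilation, and responses in individual cell bodies are substantially weaker. The vascular loss has only been illustrated in example recordings, and labs' experiences conflict, so someone studying it would need to test the same arterioles awake and under each drug. Your area comparison involves neither vessel diameters nor single cells.

Interleave the two sounds at matched overall levels, so that changes during the session affect both equally. Average the ΔF/F images for each sound, apply the same threshold to both, and multiply the number of responding pixels by the area of one pixel. Then compare the two areas within each mouse.

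Go ahead with chlorprothixene on your current rig.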